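Four days after a mouse heart attack, most fibroblasts containing the activation protein αSMA are still dark for its fluorescent reporter, probably because the reporter lags. A sorted "negative" fraction therefore holds many activated cells. Any label standing in for a cell's state can leave a supposedly pure group mixed.

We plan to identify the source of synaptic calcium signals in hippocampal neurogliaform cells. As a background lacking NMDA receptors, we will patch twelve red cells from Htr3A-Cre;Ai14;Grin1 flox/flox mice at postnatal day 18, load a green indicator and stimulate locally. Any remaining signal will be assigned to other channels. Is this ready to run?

Not yet, because colour again stands in for protein. In the heart the dark group is mixed; here it is the bright one. Calcium entering through surviving NMDA receptors would be credited to other channels.

With this driver, only about a quarter of labelled cells lose all synaptic NMDA current, and half keep NMDA/AMPA ratios above 1. Later harvesting helps in the heart, but here days 16–21 are no better than days 6–11. Nkx2.1-Cre, in another lineage, gives nearly complete loss with the same allele, so calibrate each driver.

1. Budget about 48 recordings for twelve null cells.
2. After imaging, with GABA receptors blocked, measure peak AMPA current at −70 mV.
3. Block AMPA receptors and measure NMDA current at +50 mV with the same stimulus.
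4. Accept only cells without NMDA current as background, and use those with control-range ratios as within-slice controls.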